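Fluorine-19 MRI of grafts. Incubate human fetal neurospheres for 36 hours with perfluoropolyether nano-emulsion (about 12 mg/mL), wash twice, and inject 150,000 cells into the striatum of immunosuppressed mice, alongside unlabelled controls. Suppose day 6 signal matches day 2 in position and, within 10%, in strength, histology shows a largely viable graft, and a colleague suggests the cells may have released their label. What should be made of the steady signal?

Let's follow the fluorine from the dish to the image. Over 36 hours, droplets enter the cells by endocytosis, probably more at the outside of each sphere than in its core. Two washes remove nearly all the free emulsion. A little could stay trapped between cells, but it would have to rival the accumulated intracellular load to dominate our signal, which is unlikely. Anything left in the syringe or lost up the needle track is gone before day 2, so it cannot affect our comparison.

Once the graft is in the striatum, where can the label go? Perfluoropolyether is not metabolised, and it dissolves in neither water nor membrane lipid, so it cannot leak out like a small dye. It has to leave by exocytosis or cell death. If released droplets then dispersed or were cleared, we would see the spot spread or fade. We see neither, which limits that loss to roughly a tenth over these four days.

Our colleague's best argument is that released droplets could stay put, perhaps inside microglia or macrophages, and give an identical signal. For that to mislead us about the graft, though, much of the label would have to change hands. The main route is extensive cell death, and histology shows a largely viable graft. Some transfer from cells that died at injection is likely, but nothing here suggests that living cells are unloading most of their label. Division simply shares the droplets between daughters, leaving the total unchanged.

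We should therefore read the steady signal as label retained in a largely viable graft that has stayed in place, at MRI resolution, from day 2 to day 6. Substantial release is unlikely. The signal gives us the graft's location and approximate labelled cell load, without registering proliferation, while the evidence for viability comes from the histology.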